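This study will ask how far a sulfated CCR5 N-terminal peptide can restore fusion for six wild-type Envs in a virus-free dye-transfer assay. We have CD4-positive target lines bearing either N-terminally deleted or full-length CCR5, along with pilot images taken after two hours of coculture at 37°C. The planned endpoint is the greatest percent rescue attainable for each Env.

Peptide, initially 200 μM, will be present from cell mixing through an entire two-hour, fusion-arrested hold near 27°C, and through two further hours at 37°C. The deleted receptor seems to engage slowly, and only after peptide binds. Time spent without peptide therefore contributes little, while immediate warmth probably inactivates Env before assembly finishes. The pilot may understate rescue severalfold for Envs that use peptide poorly.

Each line will be held at its own warmest nonfusing temperature, determined with peptide for the deletion. Only full-length CCR5 will sit near 18°C, where the deleted receptor engages poorly. Wells given saturating gp41 inhibitor just before warming must show essentially no dye transfer.

We will define F as fused cells over fused cells plus unfused targets contacting effectors, and report 100 × [F(deleted with peptide) − F(deleted alone)]/F(full-length), alongside coreceptor densities.

Because generality across Envs is uncertain, each will also receive direct coculture, late peptide and longer holds. Only plateau values will be called maximal, and none will represent efficiency at body temperature.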